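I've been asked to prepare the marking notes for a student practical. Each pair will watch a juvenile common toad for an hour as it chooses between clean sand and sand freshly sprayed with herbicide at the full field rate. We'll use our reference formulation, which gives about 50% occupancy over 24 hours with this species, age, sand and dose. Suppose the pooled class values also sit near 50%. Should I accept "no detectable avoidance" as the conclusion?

The full-day behaviour for this formulation is already known, under the same conditions the class will use. That settles how I should read their hour.

I would hesitate with an unfamiliar product. Young common toads can divide their first hour about evenly between clean and sprayed sand, yet spend only about a quarter of the whole day, or less, on the sprayed side. An even split in a short test couldn't tell me which kind of product I had, and I would need a 24-hour recording. Here that information exists, and the short and long windows agree. Keeping the arenas running overnight would add nothing to this exercise.

The ordinary analysis will do. Students should divide each toad's time on treated sand by its time on treated and clean sand together, multiply by 100, and compare the class values with 50% in a Wilcoxon signed-rank test. If the values centre on half and the test finds no difference, I'll give full marks for "no detectable avoidance". The practical stays at one hour.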